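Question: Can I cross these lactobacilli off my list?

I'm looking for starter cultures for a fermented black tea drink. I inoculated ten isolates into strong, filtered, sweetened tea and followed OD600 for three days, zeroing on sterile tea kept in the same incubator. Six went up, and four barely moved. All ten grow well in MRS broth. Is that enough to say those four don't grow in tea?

Best answer: Crossing them off now could cost you modest growers. If they lighten the tea, lost absorbance can cancel their turbidity, and sterile tea won't reproduce that change. Clostridium thermocellum can fade poplar hydrolysate, but I don't know whether your isolates fade tea, so check.

Rerun them. At inoculation and each later sampling, read the mixed culture against water, spin it down, and read its supernatant identically. Subtract the second number from the first. A rise beyond replicate noise indicates growth. Confirm anything still flat with cell counts.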